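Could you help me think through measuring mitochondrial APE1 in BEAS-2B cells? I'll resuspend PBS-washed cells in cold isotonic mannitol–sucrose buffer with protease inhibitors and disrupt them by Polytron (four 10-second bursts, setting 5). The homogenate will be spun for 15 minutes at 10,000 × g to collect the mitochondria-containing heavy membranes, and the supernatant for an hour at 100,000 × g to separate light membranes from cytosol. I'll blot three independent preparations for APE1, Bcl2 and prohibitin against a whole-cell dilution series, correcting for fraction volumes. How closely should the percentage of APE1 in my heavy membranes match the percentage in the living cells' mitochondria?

My blot will respond to any APE1 in the pellet, whichever compartment it came from, so I need to ask what sediments in 15 minutes at 10,000 × g. Mitochondria do, but so do nuclei, large nuclear fragments and unbroken cells. I see no low-speed clearing spin, so all of these will land in the heavy membranes.

That matters because APE1 is predominantly nuclear, with only a minor mitochondrial pool. As a rough illustration, if mitochondria held 3% and nuclei 80%, retaining just a tenth of the nuclear APE1 would make the pellet read 11%. Here most nuclear material should pellet. The Polytron may rupture nuclei, but chromatin fragments can still sediment with APE1 attached, while released protein will inflate the cytosolic fraction.

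If mitochondria contained no APE1 at all, what would I see? I would still expect a clear heavy-membrane APE1 band alongside prohibitin and Bcl2. Those markers show that mitochondria are present, but cannot show that nuclei are absent. The dilution series and volume corrections would simply quantify the mixed pellet accurately.

Could losses offset this? Damaged mitochondria may leak soluble APE1, but losing part of a small pool is unlikely to balance contamination from a much larger one.

So I would not expect a close match. The heavy-membrane percentage will probably overestimate the mitochondrial share, plausibly severalfold or more, and will largely reflect nuclear retention. I would homogenise gently with a Dounce, clear twice at about 600–1,000 × g, and then collect and wash the mitochondria, ideally purifying them on a gradient. I would blot every fraction, including the nuclear pellet, for lamin B, histone H3 and a soluble nuclear protein. Finally, I would test whether APE1 resists proteinase K until detergent is added, alongside outer-membrane, intermembrane-space and matrix controls, and correct the protected amount for mitochondrial recovery.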